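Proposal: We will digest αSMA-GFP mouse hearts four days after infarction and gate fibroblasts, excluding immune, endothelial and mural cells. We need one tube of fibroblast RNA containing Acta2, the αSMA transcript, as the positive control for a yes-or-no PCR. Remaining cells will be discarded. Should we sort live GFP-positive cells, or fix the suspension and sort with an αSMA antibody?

Review: Vascular smooth muscle is the obvious contaminant, but the mural exclusion deals with it.

The live option relies on a label to find a population that is still emerging. Such labels can overlook many members, which then blur any comparison with the unlabelled remainder. At day 4 this reporter overlooks about four in five αSMA-positive cells, probably because GFP trails the protein.

That loss matters if the dark cells are called negative, or the green ones are taken as representative. This proposal does neither. Nearly nine in ten green cells contain αSMA, and a positive control need only contain the target. Sort the live GFP-positive fibroblasts and extract their RNA as usual. Fixation would add work without changing the answer.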